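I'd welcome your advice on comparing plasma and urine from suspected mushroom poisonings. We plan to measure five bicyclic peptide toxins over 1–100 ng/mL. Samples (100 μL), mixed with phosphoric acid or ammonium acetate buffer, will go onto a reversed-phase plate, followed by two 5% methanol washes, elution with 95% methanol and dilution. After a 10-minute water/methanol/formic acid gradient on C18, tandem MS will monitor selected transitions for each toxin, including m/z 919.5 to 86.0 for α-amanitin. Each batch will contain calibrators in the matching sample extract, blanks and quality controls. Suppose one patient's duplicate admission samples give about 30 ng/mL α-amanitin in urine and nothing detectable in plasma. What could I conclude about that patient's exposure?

My first question is whether the urine peak really is α-amanitin. The fragment at m/z 86 is common among peptides, and neither duplicates nor blanks from other people would expose an interference peculiar to this patient. But an impostor would have to survive extraction, share the precursor near m/z 919.5, elute at the same time and give thirty times the signal of the lowest calibrator. Background might trouble me near 1 ng/mL, but it is an unlikely explanation at 30. A second transition with the correct ion ratio would remove most remaining doubt, and a chromatographically resolved β-amanitin peak would add support.

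Next I wonder whether the plasma result is an analytical failure. Calibrators made in extract account for typical ion suppression but not extraction losses, so I would want the quality controls spiked before extraction. Still, hiding a plasma concentration comparable to that in urine would take a loss of more than 95%, which is implausible for this cleanup and a toxin with little protein binding.

Do the two results even conflict? Amanitin leaves the circulation quickly through renal filtration and liver uptake, while symptoms usually take 6 to 24 hours to appear. By admission, plasma is often below the detection limit. Urine concentrates the filtered toxin and collects it over hours, so it stays positive longer. This is the pattern I would expect.

With retention time and ion ratio matching, I would conclude that the patient absorbed α-amanitin, most likely from mushrooms eaten within roughly the past two days. The negative plasma neither contradicts this nor implies mild poisoning, since toxin may already be in the liver. A spot urine concentration cannot establish the dose, species or prognosis. I would tell the clinicians immediately, so that treatment and serial liver, clotting and kidney tests can proceed.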